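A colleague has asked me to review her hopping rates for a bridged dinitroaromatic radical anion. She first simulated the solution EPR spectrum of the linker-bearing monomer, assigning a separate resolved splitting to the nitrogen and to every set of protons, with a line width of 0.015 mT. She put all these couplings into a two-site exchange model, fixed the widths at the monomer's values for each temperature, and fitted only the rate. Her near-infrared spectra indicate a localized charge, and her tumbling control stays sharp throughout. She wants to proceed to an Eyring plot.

Borrowing monomer widths causes trouble when they hide proton couplings. Hopping averages those couplings, so treating them as fixed broadening can distort the rates, and they must then be measured by ENDOR and exchanged explicitly. Here, every proton splitting is resolved and already in the exchange model. Her narrow monomer width is therefore already the residual width, and ENDOR is unnecessary.

She should go ahead with the rates as fitted, estimate their uncertainty from a 5% increase in root-mean-square deviation, and plot ln(k/T) against 1/T.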